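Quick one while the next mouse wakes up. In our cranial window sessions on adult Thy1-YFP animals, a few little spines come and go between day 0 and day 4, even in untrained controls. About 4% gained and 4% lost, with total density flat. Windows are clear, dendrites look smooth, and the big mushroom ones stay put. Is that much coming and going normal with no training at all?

Yes, that's normal. Adult cortex keeps turning over a small pool of spines without any training, and 4% gained and lost over four days is in the usual range for Thy1-YFP mice, though it varies with age, area and window type. Flat density, smooth dendrites and stable mushroom spines are just what a healthy prep should show.

A little of that turnover will be scoring noise, since faint spines can slip below detection or hide above and below the shaft. Rescoring a few stack pairs blind will give you a feel for the scorer's share.

Carry on, and use this as the baseline for your trained animals, keeping the imaging interval, time since surgery and image brightness matched between groups.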